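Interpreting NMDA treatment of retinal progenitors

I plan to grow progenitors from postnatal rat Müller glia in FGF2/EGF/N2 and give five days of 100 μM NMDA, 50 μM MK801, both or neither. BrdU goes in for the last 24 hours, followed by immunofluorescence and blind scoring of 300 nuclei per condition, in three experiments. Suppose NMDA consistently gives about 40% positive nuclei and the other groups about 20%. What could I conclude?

I'll follow the BrdU from the medium to the count. It enters cells, is phosphorylated and ends up in newly made DNA, while the unincorporated pool washes out during processing. That DNA synthesis could be repair as well as replication, which matters if NMDA causes damage. But repair generally replaces short patches, whereas S phase copies billions of bases. To explain my result, an extra fifth of all cells would need enough repair to look positive under ordinary staining. That is implausible here, especially as Müller-derived progenitors are much less vulnerable to excitotoxicity than mature neurons.

Next, the labelled and unlabelled cells have to stay on the coverslip until I score them. Could NMDA raise the fraction by removing nondividing cells? Starting with 20 positive and 80 negative cells, I would have to lose 50 of the negatives and none of the positives to reach 40%. That means selectively losing half the culture, which should be conspicuous and is unlikely in these cells. A look at density and pyknotic nuclei on the same coverslips would reveal it.

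Finally, a labelled cell may divide during the 24 hours and give me two positive nuclei. That still reflects proliferation, but it means my percentage is a labelling index and cannot be converted directly into a division rate.

I would conclude that NMDA roughly doubles the fraction of cells labelled by DNA replication during the final day, supporting increased progenitor proliferation. Its reversal by MK801 indicates that the effect requires NMDA receptor channel activity. Because MK801 alone matches the untreated group, basal labelling does not detectably depend on those receptors in this medium. I could not yet say whether more cells are cycling or each cycles faster, or that total cell yield doubles.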